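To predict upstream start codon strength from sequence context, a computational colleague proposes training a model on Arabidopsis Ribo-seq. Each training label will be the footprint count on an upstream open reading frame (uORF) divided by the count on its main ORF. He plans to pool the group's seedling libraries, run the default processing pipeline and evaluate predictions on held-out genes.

The labels need checking before any training, because held-out genes will share whatever bias the libraries have. Arabidopsis produces 21–25 nt ribosome footprints that are lost when a gel or pipeline keeps the usual 27–36 nt. They can be enriched just where this model is focused, near start codons. Labels for short uORFs are thus likely to run low, if perhaps only slightly. Another group's data cannot size the error, since the short fraction, while commonly small, is not the same in every lab.

He should find two or three in-house replicates cut at about 20–38 nt, or have them made, and relax the pipeline's length filter. After defining both classes from read ends at stop codons, he should count in-frame reads from start through stop, using the same criteria for every class and ORF.

From those raw counts, he should generate one label set with all footprints and another limited to 27–36 nt, then fit the model to each. If the inferred context strengths differ materially across the two sets in each replicate, he should use wide-cut libraries and present short, long and combined fits. If they agree, he should train on the full collection under one documented window.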